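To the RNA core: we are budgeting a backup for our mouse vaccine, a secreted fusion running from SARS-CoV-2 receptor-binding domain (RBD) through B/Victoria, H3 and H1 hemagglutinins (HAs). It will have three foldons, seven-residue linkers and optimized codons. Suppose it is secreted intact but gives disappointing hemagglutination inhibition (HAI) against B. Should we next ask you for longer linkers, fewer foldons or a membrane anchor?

All three options leave the antigens in the same sequence. When a domain is sensitive to having something attached ahead of it, changing the connector may achieve little, since even a long tether leaves that end occupied.

In each backup, B HA would still follow RBD. That lowers B titers in mice even with long linkers and foldons on both sides, and H3 can suffer too. You could pay for three variants and wrongly decide that B HA cannot work in a fusion. It may require a free N-terminus to assemble, although this is unproven, and the penalty is known from only one B strain.

Ask us for a reordered construct: signal peptide, B HA, H3, H1, then RBD. We would make that your first choice, too. Three foldons are workable, so keep them. We would use a 37-residue linker after each, though any gain is uncertain, and leave anchoring aside. Check secretion and compare HAI for every strain against plain B–H3–H1. If adding RBD still costs potency, make your backup an equal-mass mixture of the B-first HA fusion mRNA and a separate RBD mRNA.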